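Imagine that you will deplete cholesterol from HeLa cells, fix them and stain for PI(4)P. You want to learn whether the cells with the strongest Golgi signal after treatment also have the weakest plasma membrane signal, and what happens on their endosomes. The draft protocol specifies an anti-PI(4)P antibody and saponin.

**1. Can the draft answer the question, perhaps with a second coverslip?**

It cannot. The antibody shows the plasma membrane in saponin but misses the Golgi. A digitonin coverslip would show the Golgi and miss the plasma membrane, so no cell would supply both values.

**2. What should replace it?**

Use the recombinant probe SNAP-P4C, labelled with a dye, which reveals both pools and endosomes in HeLa cells. Add 4% paraformaldehyde with 0.2% glutaraldehyde at 37°C and leave for 20 minutes at room temperature. After quenching, stain for 45–60 minutes on ice in PIPES buffer containing 500 nM probe, 0.5% saponin and 5% BSA, then wash cold and post-fix. During setup, confirm the pattern with a Golgi marker and kinase inhibitor controls.

**3. Could you keep your old fixation and change only the reagent?**

That would assume the probe alone explains the broader pattern. The patterns come from separate experiments, so cells, fixation or staining could explain it instead. Adopt the whole recipe and measure all three pools in each cell.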